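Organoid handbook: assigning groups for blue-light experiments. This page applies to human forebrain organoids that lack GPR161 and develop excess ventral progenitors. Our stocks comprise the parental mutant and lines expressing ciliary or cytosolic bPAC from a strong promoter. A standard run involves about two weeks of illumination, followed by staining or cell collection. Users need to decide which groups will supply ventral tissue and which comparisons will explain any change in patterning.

1. List both illuminated bPAC lines as dorsalising treatments. Although cytosolic cAMP can spare Hedgehog signalling elsewhere, prolonged production in either compartment suppresses ventral fate here.
2. Collect ventral tissue from the parental mutant, because it has no added cyclase.
3. Pilot continuous 500 nM forskolin. Rescue by global cAMP is a reason to expect cytosolic rescue.
4. Use bPAC(F198Y), work under 660 nm light and compare dark lines with the parent, because leak can shift fate.
5. Pulse at 470 nm for 100 ms every two minutes, since longer pulses can harm viability. Illuminate parental cultures to control for light.
6. Stain siblings for NKX2.1, NKX2.2 and PAX6, scoring each separately because they can vary independently. Add FOXA2 and GSX2 to identify the region.
7. Compare each construct's dark-minus-light ventral fraction through a construct-by-light interaction with a confidence interval. Ciliary rescue alone cannot show specificity.
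8. Measure effect sizes locally, as the evidence is sparse. To look for specificity, reduce light or expression and measure cAMP in both compartments.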